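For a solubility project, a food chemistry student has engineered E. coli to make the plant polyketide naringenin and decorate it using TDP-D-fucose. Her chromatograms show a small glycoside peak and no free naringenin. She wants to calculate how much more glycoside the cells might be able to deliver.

Glycoside equals total scaffold made times the fraction glycosylated. Missing naringenin fixes that fraction near one but leaves the total free to have fallen when sugar genes arrived. Therefore measure a matched strain without them and form the molar ratio R = (glycoside + naringenin)/(control naringenin). Restoring the original output would multiply titre by about 1/R. If R is tiny, delete the competing TDP-sugar genes rmlC, wecDE and vioAB where present, keeping rmlAB. Macrolides can gain tenfold this way, but transfer to this pathway is uncertain, so check titre against the parent.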